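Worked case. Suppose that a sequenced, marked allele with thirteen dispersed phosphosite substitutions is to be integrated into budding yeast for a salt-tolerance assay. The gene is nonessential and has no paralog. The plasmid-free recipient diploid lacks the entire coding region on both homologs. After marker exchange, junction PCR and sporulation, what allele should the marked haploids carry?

Distant changes are here expected to travel together with a marker, which can be unsafe when the cell retains the original sequence. In a heterozygous deletion diploid, substitutions can disappear despite correct integration, probably by copying from the intact homolog. Normal growth then means little until the haploid's whole allele has been sequenced.

Copying back, however, needs a source of wild-type codons, and this recipient has none. Crossovers must also fall in the shared flanks, outside all thirteen sites, because neither chromosome has any coding sequence with which to pair.

The marked haploids should therefore carry the complete allele. Confirm the integration as planned, and proceed to the salt assay.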